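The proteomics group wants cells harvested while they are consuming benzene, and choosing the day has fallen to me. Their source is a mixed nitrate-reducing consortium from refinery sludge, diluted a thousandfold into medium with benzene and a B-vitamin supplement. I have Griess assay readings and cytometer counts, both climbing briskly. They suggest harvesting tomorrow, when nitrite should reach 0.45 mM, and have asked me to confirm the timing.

Tomorrow's pellet would probably contain the wrong physiology. In a freshly diluted consortium, brisk growth and steadily rising nitrite can come from bystanders living on additives. The arithmetic of 10–15 nitrite per benzene promises 30–45 µM consumed, yet the true amount may well be zero. The phase we want tends to arrive when nitrite accumulation slackens.

I will postpone the harvest and add nitrate and gas chromatographic benzene measurements for each of many bottles. When a bottle's nitrite gain falls behind its nitrate loss, I will check whether its benzene is dropping relative to uninoculated controls. Only then will I harvest it, pooling bottles at similar stages whatever their ages. Copy-number-corrected 16S fractions multiplied by cell counts will show whether the suspected degraders have multiplied.

I cannot simply pick a higher nitrite target, because the size of the early phase depends on the culture and medium. Vitamins are the likely early food, though that is unproven, so I will also set up bottles lacking benzene and bottles lacking vitamins.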